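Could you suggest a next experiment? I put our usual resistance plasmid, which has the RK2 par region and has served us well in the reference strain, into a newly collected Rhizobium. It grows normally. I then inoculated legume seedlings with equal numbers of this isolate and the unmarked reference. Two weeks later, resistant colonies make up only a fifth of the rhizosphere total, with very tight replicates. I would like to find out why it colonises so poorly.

Your confidence in the vector comes from the reference strain, but you are using it in a wild isolate. Some of these shed plasmids despite RK2 par, perhaps a quarter, although the evidence is limited. Neither normal growth nor tight replicates excludes this, and every cell that sheds yours is being counted as the reference.

First establish whether the isolate really declined. Grow it alone without antibiotic for about 20 generations, spread it on plain medium and patch at least 100 colonies onto antibiotic. Do the same patch test after two weeks alone on seedlings. The fraction still resistant on plants, r, is the value that matters.

If r is close to one, pursue the colonisation defect. If it is lower, test sensitive colonies from the mixture by strain-specific PCR, because patching cannot reveal whose they are. Failing that, estimate your isolate as resistant count divided by r, and only then subtract from the total. Recalculate the index as [p/(1−p)]/[p₀/(1−p₀)] from the corrected harvest share p and starting share p₀. Loss may explain only part of the drop.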